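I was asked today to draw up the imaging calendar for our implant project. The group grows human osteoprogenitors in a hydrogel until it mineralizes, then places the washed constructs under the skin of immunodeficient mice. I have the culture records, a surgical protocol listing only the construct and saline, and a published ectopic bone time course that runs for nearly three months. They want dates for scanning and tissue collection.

My first question is whether anything osteoinductive goes in at surgery. Our protocol lists nothing, so I cannot assume that the mineral will grow, or even stay. In gels like ours it can be visible for the first three weeks and then resorb, with little or none left from about week 5. Copying a long calendar could leave me scanning an empty site.

1. I will check whether the published implants received BMP-2. If they did, only a control arm without it is a guide for us.

2. I will ask whether the project needs lasting mineral, trabecular bone or marrow. Any one of these is reason to add BMP-2 at implantation. Host cells could then supply mineral, so we would verify its origin if that matters.

3. If the protocol stays as written, I will book scans at weeks 1, 2 and 3 and finish all terminal measurements by week 3. This is the decision that matters most.

4. To make the gels visible early, I will request supersaturated calcium and phosphate in the osteogenic medium for the first three days of induction, remembering that some mineral may then be chemical precipitate. I will confirm visibility by CT before surgery. A bright scan will not tell me how long the signal will last.

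5. The evidence for resorption is slim, and our donor, gel and mineral load may change the timing. I will therefore scan a small pilot weekly through week 5, with a fixed threshold and a hydroxyapatite phantom.

6. For every pilot implant, I will calculate mineral content as mineralized volume times mean mineral density. Retention is that content divided by the same implant's baseline content.

7. I will place the final endpoint before retention falls substantially, and confirm mineral in the explants by histology.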